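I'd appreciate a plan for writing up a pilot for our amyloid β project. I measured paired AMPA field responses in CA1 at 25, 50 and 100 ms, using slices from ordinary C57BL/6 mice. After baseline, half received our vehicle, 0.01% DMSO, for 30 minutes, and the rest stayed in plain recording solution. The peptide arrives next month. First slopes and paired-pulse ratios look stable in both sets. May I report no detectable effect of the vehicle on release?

Yes, provided that the confidence intervals are reasonably narrow. A flat ratio needs extra scrutiny in tissue exposed to amyloid β, because release might change while resting AMPA receptor desensitization hides it. Your peptide hasn't arrived and your mice don't overproduce it, so that concern does not apply to this pilot.

For each slice and interval, calculate the average second slope over the average first slope, both at baseline and at 30 minutes. Compare the change in DMSO with the change in plain solution, allowing for slices sharing a mouse. Do the same for the first slope, and give confidence intervals so readers can see how large an effect remains possible.

If both differences sit close to zero, write that the vehicle produced no detectable change in transmission or in release probability as assessed by paired pulses. You need neither imaging nor cyclothiazide for that statement.

Revisit the question once you apply oligomers. The masking account is unreplicated and related results conflict across labs, so check release in those slices with FM1-43 or pHluorin.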